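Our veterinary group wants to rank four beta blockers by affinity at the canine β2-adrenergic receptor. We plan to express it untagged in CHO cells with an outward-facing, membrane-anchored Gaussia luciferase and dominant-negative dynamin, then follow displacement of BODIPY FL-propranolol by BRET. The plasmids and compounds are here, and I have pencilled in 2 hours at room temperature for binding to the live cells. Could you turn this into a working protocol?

Set up duplicate plates, and incubate one on ice and the other at room temperature. BRET here reflects surface receptor density as well as occupancy, and blocking endocytosis leaves delivery to the surface running. With β2 receptors at room temperature, low concentrations of the inverse agonist ICI118,551 raise the signal and spoil the fit, whereas ice restores a normal curve. Extra surface receptor is a plausible but untested cause. The effect is established only for that pairing, and several other receptors behave normally at room temperature, so your system needs its own comparison.

1. Transfect the receptor, luciferase and dynamin plasmids at roughly 20:1:5. Poor receptor expression may leave nothing to measure.
2. Add tracer, starting with 300 nM, and each drug series in HEPES-buffered saline. Give both plates tracer-only, tracer-free and saturating-competitor wells, and incubate for 2 hours.
3. Without washing, add native coelenterazine to 5 µM and record emission at 530 nm divided by emission at 480 nm. A 27 °C reader is fine if the cold plate is read promptly.
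4. Subtract the tracer-free ratio and set tracer alone to 100%. The full window may be just 0.01–0.03 BRET units, so use replicates.
5. Look for a repeatable rise at low drug concentrations, without dropping points or constraining the plateau to conceal it. If only the warm plate rises, suspect a cellular response and rank all four drugs in the cold. If both rise, test for optical interference in cells lacking transfected receptor.
6. Fit steadily falling curves to a one-site model. Calculate Ki = IC50/(1 + [tracer]/Kd), measuring the tracer's Kd at the canine receptor at the matching temperature.
7. Confirm that a longer incubation gives the same IC50, since cold slows binding. Cold can also alter affinity, so state the temperature alongside your ranking.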